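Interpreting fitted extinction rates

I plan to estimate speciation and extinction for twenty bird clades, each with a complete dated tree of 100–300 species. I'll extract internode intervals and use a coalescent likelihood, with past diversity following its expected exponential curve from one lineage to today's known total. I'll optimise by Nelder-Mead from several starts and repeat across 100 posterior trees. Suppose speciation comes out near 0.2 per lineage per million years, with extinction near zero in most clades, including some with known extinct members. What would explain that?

A tree of living species reveals extinction only indirectly. Under constant rates, young lineages have had little time to die out, so extinction produces an excess of branching near the present. An estimate near zero means that this upturn is absent.

Could the smooth diversity curve have hidden it? Random fluctuations matter most when a clade has only a few species, whereas most nodes in a tree of 100–300 tips arise when there are dozens or more. Early luck might shift log richness by about one unit out of five, changing net diversification by roughly 20%, or a few hundredths per million years here. That could blur low extinction with none, but it would not erase the strong recent crowding of nodes produced by high turnover across most of twenty clades.

Real changes in branching can erase it. If speciation has slowed, or the youngest splits are not yet recognised as species, recent nodes become scarce. A constant-rate model can respond only by pushing extinction towards its lower bound. Known extinct members show that the true rate exceeds zero, although a few are entirely compatible with a low rate.

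The explanation is that these trees carry little signal of extinction, because it was modest or because reduced recent branching masks it. Read 0.2 as an approximate average branching rate, and the near-zero estimates as extinction undetected from living species, whose actual size needs fossil evidence.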